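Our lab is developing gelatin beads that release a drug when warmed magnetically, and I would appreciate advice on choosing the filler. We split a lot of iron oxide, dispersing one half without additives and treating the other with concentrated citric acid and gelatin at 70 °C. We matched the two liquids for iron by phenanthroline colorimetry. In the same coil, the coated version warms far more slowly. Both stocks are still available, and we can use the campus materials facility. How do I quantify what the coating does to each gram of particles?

Start by finding out how many grams of magnetic particles each liquid contains. Matching the iron did not necessarily match that. Heating with citric acid can break cores down into dissolved complexes and paramagnetic pieces under about 3 nm, which register in your assay but give negligible heat. Citric acid alone can take about half the iron this way, and gelatin formulations may lose most of it. Evidence for gelatin is limited, so test your own stocks with this plan.

1. Have the facility image both materials as they are now. Choose a bare-core specific magnetization, σ, for each size. Around 50 A·m²/kg fits 7–8 nm. Avoid bulk values, and do not use a dried coated sample's value without correcting for the coating mass.
2. Request moment curves up to 5 T on sealed, measured volumes of both liquids, frozen at 250 K. This is the essential measurement.
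3. Take away the diamagnetic background and project each straight high-field segment onto the moment axis. The intercept, m₀, excludes paramagnetic iron.
4. Work out the magnetic oxide content as c = m₀/(σ × aliquot volume). SI units yield kg/m³, the same as g/L.
5. Calculate each magnetic fraction as F = 0.70c/(colorimetric total iron concentration). Your additive-free stock should be close to one. If it is not, sort out σ and the calibrations before continuing. Confirm a small F in the coated stock by looking for a positive high-field slope and a low-temperature rise in field-cooled magnetization.
6. Correct the warming rates for background heating and heat leakage, and multiply by sample heat capacity. Divide this power by c times the heated volume in liters to obtain watts per gram of magnetic oxide.

If the gap closes, the treatment mainly reduced the amount of magnetic material. A gap that exceeds your uncertainty, including that in σ, suggests that the surviving particles also heat differently. Record σ, F, frequency and field amplitude with both values. Keep your original comparison too, because it correctly describes heat per iron dose.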